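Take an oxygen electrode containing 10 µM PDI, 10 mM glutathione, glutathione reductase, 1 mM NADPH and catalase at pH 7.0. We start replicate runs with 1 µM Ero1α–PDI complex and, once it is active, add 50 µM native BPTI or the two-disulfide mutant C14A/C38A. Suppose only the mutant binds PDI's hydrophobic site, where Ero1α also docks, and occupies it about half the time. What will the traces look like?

We first need to know what sets the slope. Ero1α reduces oxygen as it oxidises PDI, glutathione reduces PDI again, and glutathione reductase restores the glutathione at the expense of NADPH. After an activation lag, we therefore expect a nearly linear fall in oxygen that reports Ero1α turnover.

We might wonder whether the reductant runs out and bends the traces by itself. Air-saturated buffer holds roughly 250 µM oxygen. Catalase returns half the oxygen from the peroxide formed, so removing all of it takes roughly 500 µM NADPH. We have twice that, so oxygen runs out first.

Native BPTI does not bind the hydrophobic site and leaves docking unaffected. The mutant competes for that site, cutting the available PDI from about 10 µM to about 5 µM. Since the mutant is in fivefold excess, binding barely depletes it, and the competition should persist through the run.

Halving the available PDI need not halve the rate. If Ero1α is far from saturation, the rate falls by nearly 50%, but if it is partly saturated, the fall is smaller. As rough illustrations, a Km for PDI of 5 µM gives a fall of 25%, and a Km of 2 µM gives about 15%. We can best resolve a change of that size by comparing slopes just before and after addition within each run, while oxygen is still plentiful.

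The traces will thus overlap through the lag and the initial decline. After native BPTI, the line will continue at essentially the same slope. After C14A/C38A, it will bend promptly to a shallower slope, keeping at least about half its previous rate, and will take longer to reach zero oxygen.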